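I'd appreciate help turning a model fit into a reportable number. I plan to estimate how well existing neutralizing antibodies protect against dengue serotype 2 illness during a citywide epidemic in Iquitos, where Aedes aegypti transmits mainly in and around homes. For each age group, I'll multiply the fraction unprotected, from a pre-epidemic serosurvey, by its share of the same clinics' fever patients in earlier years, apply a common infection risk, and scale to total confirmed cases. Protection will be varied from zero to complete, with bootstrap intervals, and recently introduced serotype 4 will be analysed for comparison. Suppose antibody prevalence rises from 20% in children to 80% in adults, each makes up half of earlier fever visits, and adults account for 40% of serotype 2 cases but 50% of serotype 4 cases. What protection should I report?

Let's start with what the fit responds to, which is the shortage of adults among cases. If antibodies did nothing, we would expect adults to supply 50%, matching earlier fever visits. With protection p, the adult weight is 1 − 0.8p and the child weight is 1 − 0.2p. Setting their ratio to 40/60 gives p = 0.5. Complete protection would leave adults at only 20% of cases.

Could lower adult exposure give us the same shortage? With no protection, adults would need two-thirds of the children's risk, beyond whatever the fever baseline already captures. To conceal complete protection, they would need about 2.7 times the children's risk. Transmission around homes makes such large differences unlikely. More directly, serotype 4 shares the mosquito and clinics, should meet little serotype-specific immunity at any age, and gives exactly the 50% adult share expected with equal risk. That also argues against a general age difference in dengue illness or attendance. A residual 10% difference in risk either way would move our estimate to roughly 40–58%, leaving the conclusion of partial protection intact.

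We should also ask what the serosurvey detects. Neutralization of serotype 2 can reflect earlier infection with that serotype or cross-reactive antibodies from others, so our positive group may mix well-protected and poorly protected people. That would matter for a claim about reinfection with the same serotype. Your question concerns existing neutralizing antibodies as measured, however, so the average across that group is the quantity we want.

We should report approximately 50% protection against clinic-attended, confirmed serotype 2 illness among people with pre-existing neutralizing antibodies, relative to those without. Attach the bootstrap interval, which needs the actual sample counts, and state that the serotype 4 comparison supports the assumption of a common infection risk.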